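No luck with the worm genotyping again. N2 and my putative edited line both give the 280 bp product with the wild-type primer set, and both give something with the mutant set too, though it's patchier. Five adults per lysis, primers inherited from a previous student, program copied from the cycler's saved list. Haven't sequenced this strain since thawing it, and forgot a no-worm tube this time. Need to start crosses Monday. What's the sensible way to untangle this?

I'd send a PCR product spanning the edit for Sanger sequencing today. N2 amplifying with the mutant set means the assay can't yet tell you anything about your strain.

The likeliest cause is poor allele discrimination under that saved program, followed by contamination, then a heterozygous or mixed stock.

1. Map the inherited primers onto both alleles. The wild-type set may simply flank the edit and need a digest to distinguish them.
2. Single 8 to 12 worms, let them lay overnight, then lyse each mother separately, since pooling hides mixed genotypes. Use 10 µl of buffer with proteinase K, freeze, then heat at 60 °C for an hour and 95 °C for 15 minutes.
3. Amplify 1 µl with flanking primers and sequence, including N2. Double peaks starting at the edit indicate a heterozygote.
4. Meanwhile, test both sets over a 55 to 68 °C gradient for 30 cycles, with fresh reagents and a no-worm lysis. A band in the blank means contamination, while an N2 mutant band that disappears at higher temperatures means mispriming. If the edit is a small indel and no temperature separates the alleles, lowering total MgCl₂ to 0.8 to 1.0 mM may curb mispriming. That won't suit every primer pair, so check it on N2 and a sequenced homozygote before scoring cross progeny.

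Set up N2 males now, and cross from a confirmed homozygote's plate on Monday. If sequencing is late, start crosses from several singled lines and keep those that check out. If all are wild type, thaw another vial.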